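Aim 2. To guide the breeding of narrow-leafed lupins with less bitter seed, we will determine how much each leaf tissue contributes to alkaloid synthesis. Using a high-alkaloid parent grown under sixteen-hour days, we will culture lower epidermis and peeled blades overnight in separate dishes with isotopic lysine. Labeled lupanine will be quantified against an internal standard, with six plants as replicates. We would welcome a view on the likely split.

Review: Your estimate depends on the parts performing in culture as they do when joined. If separation affects one part more than another, the calculated shares measure that unequal response, and replication only makes the wrong shares more precise.

For this plant, the direction of the error is known. The epidermis is a major site of synthesis, yet about six hours in medium leaves it almost empty of alkaloids. I would therefore expect a very small apparent epidermal share, which could send the breeding effort after the wrong tissue. Adding an analysis of the medium is no sure repair, as nobody knows whether the cells export the compounds, metabolize them or die.

Please rewrite the aim around whole detached leaves, fed 5 mM ¹³C₆,¹⁵N₂-L-lysine through the petiole and peeled just before freezing. Because lupanine can then travel between tissues, promise to identify the leading source, without an exact split. Sample at least three leaves at each of 0, 6, 10, 18 and 24 hours, and look for an early lead in both labeled lupanine abundance and percent labeling. Quantify labeled lysine in each fraction to test for unequal supply. Finally, budget for mass spectrometry imaging at 6 and 10 hours to locate the first product independently.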